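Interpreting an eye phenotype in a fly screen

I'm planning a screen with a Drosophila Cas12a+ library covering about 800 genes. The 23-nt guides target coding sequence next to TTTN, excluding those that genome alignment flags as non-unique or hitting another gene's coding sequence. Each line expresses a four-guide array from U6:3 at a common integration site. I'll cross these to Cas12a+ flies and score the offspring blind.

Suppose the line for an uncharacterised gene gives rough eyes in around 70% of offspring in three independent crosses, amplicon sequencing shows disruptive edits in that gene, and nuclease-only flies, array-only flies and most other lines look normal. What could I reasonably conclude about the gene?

The normal nuclease-only and array-only flies show that the phenotype needs both components. The many normal lines sharing the integration site also argue against an effect of that site or of array expression. Sequencing confirms disruption of the intended gene, leaving the question of whether some other consequence of these guides roughens the eye.

Off-target cutting is one candidate, since four guides provide four chances to recognise an unintended site. To explain rough eyes in 70% of offspring, however, a guide would have to cut the same eye-relevant locus efficiently in many cells of most animals, usually disabling both copies. Cas12a requires a T-rich PAM and tolerates mismatches poorly across much of its target, and guides with evident second matches have been excluded. Occasional stray edits would fall far short of what is needed. Repeating the cross cannot exclude an efficient off-target, because the guides stay the same, but such a site is unlikely here.

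Damage at the intended locus is another candidate, through cell death or through deletions and loss of heterozygosity affecting other genes. If cutting itself commonly roughened eyes, many of the other four-guide lines would show it, and they do not. A local effect remains possible, especially if the gene overlaps or contains another, but most repair products are small deletions or losses between guide sites. Nothing given suggests such an overlap, and occasional larger events would be unlikely to produce this penetrance.

The reasonable conclusion is that disruption of this gene very probably causes the rough eyes, and that the gene is needed for normal eye development. Incomplete penetrance fits mosaic editing. The result does not yet identify the cellular process involved. An independent array or a guide-resistant rescue would be the usual confirmation, but this is a credible screen hit as it stands.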